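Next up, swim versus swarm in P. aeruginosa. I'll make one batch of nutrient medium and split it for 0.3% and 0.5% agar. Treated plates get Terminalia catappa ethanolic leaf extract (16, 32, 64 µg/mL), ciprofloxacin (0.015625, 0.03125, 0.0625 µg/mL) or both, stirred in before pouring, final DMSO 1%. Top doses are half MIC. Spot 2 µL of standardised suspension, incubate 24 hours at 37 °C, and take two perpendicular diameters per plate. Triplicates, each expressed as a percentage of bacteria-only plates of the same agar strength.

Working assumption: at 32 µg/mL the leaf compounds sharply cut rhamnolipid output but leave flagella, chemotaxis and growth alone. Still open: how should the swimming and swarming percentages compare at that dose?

The treated plates contain 1% DMSO and the bacteria-only reference plates do not, so any solvent effect is folded into both percentages. To change the comparison, DMSO would have to suppress swimming substantially, or suppress swarming so strongly that the extract had nothing left to inhibit. Neither is likely at 1%. P. aeruginosa grows and moves well at that concentration, and marked growth inhibition generally takes several percent. The solvent might trim the zones a little, but that is small beside the effect of losing most of the surfactant.

What matters is how cells move in each agar. At 0.3%, they swim through water-filled channels within the gel, and the ring expands through flagellar movement, chemotaxis and growth. All three are intact under my assumption, and swimming does not need rhamnolipid.

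At 0.5%, cells must spread across the surface. That requires flagella plus rhamnolipids and their precursors, which lower surface tension, wet the agar and shape the tendrils. With output sharply reduced, the cells should still grow at the inoculation point but form a compact colony with short or absent tendrils.

Expressing each result against its own agar strength removes the baseline difference in zone size. Swarms are irregular, so their triplicates will scatter more, but a sharp reduction should still be obvious from two diameters per plate.

With extract alone at 32 µg/mL, swimming should stay close to 100% of its control, while swarming should fall far lower, plausibly to half or less as a rough estimate. The exact value depends on how much surfactant remains and how far the controls spread, and it will not reach zero because the central colony still has a diameter.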